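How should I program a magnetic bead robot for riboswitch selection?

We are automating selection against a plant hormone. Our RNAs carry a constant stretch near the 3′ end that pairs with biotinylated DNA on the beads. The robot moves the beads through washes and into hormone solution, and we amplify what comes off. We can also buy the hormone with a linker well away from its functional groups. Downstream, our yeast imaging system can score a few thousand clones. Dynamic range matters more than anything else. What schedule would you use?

The detail that stands out is that your robot only carries forward RNAs whose constant stretch is free to pair. Any aptamer that uses that stretch in its own structure stays behind in the loading well or washes, even if it would be your best regulator. Moving the stretch to the end does not prevent this. Buy the linkered hormone, make affinity resin, and give half your library to an independent column selection.

On the robot, allow around seven cycles, each with five minutes in about 100 µM hormone. Finish when release has climbed clearly for two cycles, because a single sequence can soon swamp the rest.

On the column, allow around ten. Pass the RNA over blank resin, load it on hormone resin, rinse with twelve column volumes, and recover it with about 500 µM free hormone. Extend the rinses once the pool enriches, adding counter-selection if background sticking increases. Freeze some of every round, as dropping the hormone concentration can cost you good switches.

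Build 5′ UTR reporter libraries from robot rounds five and seven and column rounds six, eight and ten, shifting these to suit your curves. Sort for cells that express without hormone. Then image about 100 clones from each library, calculating reporter over a constitutive second colour, and dividing the result without hormone by the result with it.

Now comes the decision that counts. The robot pools will probably look good and the column pools may look dead, since binding resin requires no switching. As soon as the robot's hits become repeats, give the remaining imaging time to the late column pools anyway. You need about 3/f clones for a 95% chance at frequency f, so a one-in-500 switch takes 1,500. Keep promising candidates even if sequencing barely detects them.

Confirm standouts by fresh transformation, titration and tests with related compounds. Then try closing stems of different lengths and stabilities, which can widen the range severalfold.

There is little evidence on how often the column supplies the champion. Loading your column hits onto the DNA beads will show whether the robot could have kept them.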